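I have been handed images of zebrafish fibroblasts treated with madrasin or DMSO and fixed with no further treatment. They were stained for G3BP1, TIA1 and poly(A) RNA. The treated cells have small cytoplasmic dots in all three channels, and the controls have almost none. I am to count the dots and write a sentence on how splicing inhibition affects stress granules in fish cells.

Those three markers also label other assemblies. In human cells, madrasin puncta lack eIF3b, eIF4B and RPS6 and resist cycloheximide and ISRIB. I will run those stains and drug tests beside arsenite granules, writing "stress-like granules" meanwhile.

My controls also have no granules to lose, so this comparison cannot reveal suppression, which is what splicing inhibition does to canonical granules in human cells. I need vehicle and a splicing inhibitor such as pladienolide B, each with and without arsenite for the final 30 minutes, starting at 0.25 mM and titrating for fish.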